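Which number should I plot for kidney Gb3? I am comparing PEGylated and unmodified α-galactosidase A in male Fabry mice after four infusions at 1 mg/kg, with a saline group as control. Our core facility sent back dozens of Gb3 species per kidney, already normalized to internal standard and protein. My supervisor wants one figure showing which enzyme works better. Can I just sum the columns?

Make three sums per mouse, for species with zero, one and two extra ceramide hydroxyls, and ask the core to confirm that it measured all three. In mouse kidney, the enzyme lowers the first class but hardly touches the others. Combining them adds a near-constant amount to both groups and shrinks the fold difference.

Plot the non-hydroxylated sum as your main panel, giving the between-enzyme geometric mean ratio and confidence interval. Beside it, show each class and the total as percentages of saline. That reveals what remains stored and whether your modified enzyme follows the usual pattern.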